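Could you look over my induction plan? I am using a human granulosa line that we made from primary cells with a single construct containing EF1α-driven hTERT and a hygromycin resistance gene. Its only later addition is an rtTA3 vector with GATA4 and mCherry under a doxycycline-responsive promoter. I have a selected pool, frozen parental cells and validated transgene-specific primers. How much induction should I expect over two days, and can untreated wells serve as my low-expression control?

The natural first move is to predict from the vector, expecting a low baseline and a rise of roughly 10-100-fold. For your cells, that is the right prediction.

It fails when a host already makes the Tet-Off activator tTA, as the granulosa line HGrC1 does because of how it was immortalized. There, tTA drives the promoter without doxycycline. Your line received only constitutive hTERT and a resistance marker before this vector, so it has no source of tTA. You can run an ordinary induction.

1. Plate matched wells at a density that will leave them subconfluent after two days. Use tetracycline-free serum, since traces of the drug can activate rtTA3.
2. Add doxycycline to half the wells and vehicle to the rest. If you have no established dose, try 10, 100 and 1,000 ng/mL. Include treated parental cells as the routine control for effects of the drug itself.
3. Image mCherry and collect RNA at 0, 24 and 48 hours, using three independent cultures per condition.
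4. Treat the RNA with DNase and run RT-qPCR for the transgene and a stable reference. Include controls without reverse transcriptase, because vector DNA can inflate the baseline.
5. Calculate ΔCt as transgene Ct minus reference Ct. At each time, fold induction is 2^(untreated ΔCt − treated ΔCt).
6. Look at the untreated ΔCt and images alongside that ratio. You should see dim cells with little transcript that become bright after treatment. If both conditions stay low, check vector delivery, rtTA3 expression and the drug stock.

Choose the lowest dose that gives the GATA4 level you need. Once the pilot confirms that untreated expression is a small fraction of the induced level, use the untreated wells as your uninduced control, just as you planned.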